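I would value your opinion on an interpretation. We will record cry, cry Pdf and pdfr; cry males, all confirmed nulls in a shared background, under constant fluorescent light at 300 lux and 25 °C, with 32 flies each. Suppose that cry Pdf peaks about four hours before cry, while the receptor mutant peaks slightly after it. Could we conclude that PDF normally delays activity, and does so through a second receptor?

Most readers would first ask about residual receptor function, which your confirmed nulls exclude.

I am more concerned that the argument rests on the signs of differences obtained at one dose of a sensory input. Where strains respond differently to dose, each may pass its control at a different point, or never pass it. One dose can then make two strains look opposed when another would make them look alike.

For you, the dose is brightness, which the visual system still registers without CRY. In dim light, both double mutants peak hours later than cry flies. As the light gets brighter, the cry Pdf delay turns into an advance and the receptor mutant's delay disappears, while the controls barely shift. The reason is unknown. Your supposed pattern could therefore appear at 300 lux, yet at 30 lux you might argue that PDF advances activity through its known receptor. It would establish neither a general direction nor a second receptor.

Compare all three genotypes at roughly 30, 300 and 1,000 lux at the tubes, with about 30 flies per group, and repeat the series. Use each fly's fitted peak on day two, since double-mutant rhythms weaken after four or five cycles. Report periods as well, because theirs run about two hours short and even early phases include drift. Bootstrap flies to test whether each difference from cry changes with intensity, adding intermediate levels wherever a jump nears twelve hours and its direction becomes ambiguous. Until then, write only that cry Pdf activity peaked earlier at 300 lux, and that other intensities may erase or reverse this.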